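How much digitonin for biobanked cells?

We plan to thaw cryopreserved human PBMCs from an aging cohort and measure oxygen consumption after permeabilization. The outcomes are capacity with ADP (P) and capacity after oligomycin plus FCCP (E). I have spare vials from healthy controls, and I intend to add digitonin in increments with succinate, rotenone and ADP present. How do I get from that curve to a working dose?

Use the curve to shortlist doses, then let the whole assay choose. In fresh human PBMCs that curve is biphasic, and its top appears, on limited evidence, to be an overdose. In those cells, too much detergent drops E beneath P, while too little leaves P beneath E. Neither this pattern nor the starting range of 3–6 µg per million cells is established after freezing, so test your own material.

Divide a thawed control between a shortlisted dose and a smaller one. Incubate each portion with digitonin, pyruvate and malate for roughly 15 minutes. Record P after ADP, glutamate and succinate, then add oligomycin and titrate FCCP to record E.

Look again whenever either rate is under 80% of the other. Go down if less digitonin restores E or both rates, and try going up if P trails. Should E stay well short regardless of dose, first try no more than 50 nM oligomycin and make sure you haven't overshot FCCP. A remaining gap could be real, so don't force equality. Settle on the dose that gives the best agreement while keeping both rates high.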